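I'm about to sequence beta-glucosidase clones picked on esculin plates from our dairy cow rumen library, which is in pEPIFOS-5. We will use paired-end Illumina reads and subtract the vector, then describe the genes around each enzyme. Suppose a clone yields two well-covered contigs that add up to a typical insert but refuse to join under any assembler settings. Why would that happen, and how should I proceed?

You could have one insert with an awkward gap, but this vector and DNA source also produce circles containing two inserts, with a full backbone at each boundary. A typical total, a little above 30 kb, fits both structures. In the second, the contigs need not share a genome.

The double structure is established, whereas its origin is still conjecture. It might be made during ligation and then masked by short-read assembly and vector subtraction, or it might result from two fosmids fusing in the host.

I would proceed as follows.

1. Restreak the clone, purify the fosmid and obtain nanopore reads.
2. Assemble the complete circle with all vector sequence included. Above all, look for single reads that span a backbone and reach a different contig on each side.
3. Test that assembly with a digest that cuts only within the inserts. An enzyme cutting the vector can give the same bands for two separate fosmids.

Call it one insert if reads connect the contigs without vector. If backbones intervene, assign each insert its own annotation and taxonomy, and subclone to find the glucosidase activity.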